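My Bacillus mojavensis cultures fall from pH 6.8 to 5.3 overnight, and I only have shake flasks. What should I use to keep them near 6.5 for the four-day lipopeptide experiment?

I'd use 100 mM MOPS, with the medium starting at pH 6.8. MES resists acidification better (pKa about 6.1 against 7.2), but at 100 mM it can cut lipopeptide production severalfold in B. subtilis. That may not hold for B. mojavensis, but accept a little more drift rather than use MES untested, alone or in a blend. MOPS barely binds the iron and manganese needed for production. Make a 0.5 M stock, adjust it with NaOH, filter-sterilize it and use 200 mL per litre of finished medium, leaving room for that volume when you autoclave the rest. Check the final pH at growth temperature.

Reduce acid production too, or it may overwhelm the buffer. Bacillus makes acids when sugar is plentiful and oxygen is short, so use 25 to 50 mL in a 250 mL baffled flask at 200 to 250 rpm, keeping foam off the closure. If ammonium is your nitrogen source, its uptake also lowers pH, and replacing half with sodium nitrate at equal nitrogen should help.

MOPS weakens quickly below 6.5, so it holds better if you can start around 7.2 and treat 6.5 as the lower limit. Phosphate at 100 mM is cheaper and buffers well at 6.5, making it a good choice for many flasks, but it can precipitate metals, so sterilize it separately.

Before the real experiment, try 50, 100 and 150 mM MOPS in duplicate beside your current medium for all four days. If you want to use phosphate or MES, compare its yield with MOPS at the same starting pH. Measure pH at about 8 and 16 hours and then daily, since it often rebounds once the sugar runs out. Measure lipopeptides daily too, as some accumulate late while others peak and decline. Choose the lowest concentration that holds roughly 6.2 to 6.8 without reducing growth or yield. If none does, split the sugar into daily feeds, or titrate a small sample and add the corresponding amount of sterile 1 M NaOH to the flask.

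If you harvest by acid precipitation, the buffered broth will need extra HCl, so confirm that it actually reaches pH 2.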